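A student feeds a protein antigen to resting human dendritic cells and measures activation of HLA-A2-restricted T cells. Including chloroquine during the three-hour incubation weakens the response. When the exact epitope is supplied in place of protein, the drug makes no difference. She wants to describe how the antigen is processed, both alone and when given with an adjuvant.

**1. Does the epitope control prove that chloroquine blocked processing?**

No. Chloroquine can decrease surface HLA-A2 without disturbing this control. Excess epitope probably still activates T cells fully, whereas the small amount released from protein leaves little margin. The evidence is sparse, and such loss might account for almost none or all of her effect.

**2. Which measurement matters most now?**

She should stain HLA-A2 at the assay's drug dose, duration and activation state, subtract background, and divide treated by vehicle values for each donor. A ratio clearly below one leaves processing and MHC-I supply entangled. A ratio near one makes the confound unlikely, provided the drug also spares epitope diluted to match the protein response.

**3. Will a route found in resting cells hold with adjuvant?**

It may not, because TLR4 stimulation can bring in proteasome dependence. She should compare epoxomicin, MG132 and a cathepsin S inhibitor with and without 100 ng/ml LPS delivered with the protein, interpreting only treatments that maintain HLA-A2 and viability. Each state gets its own conclusion.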